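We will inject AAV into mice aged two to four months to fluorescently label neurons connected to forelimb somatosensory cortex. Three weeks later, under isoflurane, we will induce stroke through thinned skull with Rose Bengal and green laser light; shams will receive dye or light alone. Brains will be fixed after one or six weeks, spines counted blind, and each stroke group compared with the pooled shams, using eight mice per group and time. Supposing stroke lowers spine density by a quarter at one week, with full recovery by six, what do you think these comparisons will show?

Pooling controls is a practice suited to stable adult tissue, and it relies on the baseline being unaffected by collection time or type of sham. These mice will be roughly three to six months old at fixation, past the steep phase of adolescent pruning and well short of old age. Their cortical spines turn over, but gains and losses nearly balance, so five weeks should shift density by a few percent at most.

Spine counting also relies on consistent visibility. Longer AAV expression could brighten thin spines, but the earliest brains will already have had four weeks of expression, and the injection injury will largely have settled. Dye alone or moderate light alone should not cause thrombosis, and skull thinning should leave little lasting effect. With equal numbers at each time, pooling shifts the reference by only half the difference between shams. Even a 10% difference would therefore move it about 5%, leaving a 25% loss obvious. Erasing that loss would require the late shams to have about half the density of the early ones, which is implausible.

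The comparisons should show density about 25% below pooled shams at one week and no detectable difference at six. Assuming a rough between-animal variation of 10 to 15%, eight stroke mice against sixteen or more shams should detect the early loss comfortably. Shams should be plotted by time and type to show their agreement, and recovery is best supported by comparing the two stroke groups directly, since the six-week confidence interval may still allow a deficit of roughly 10%.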